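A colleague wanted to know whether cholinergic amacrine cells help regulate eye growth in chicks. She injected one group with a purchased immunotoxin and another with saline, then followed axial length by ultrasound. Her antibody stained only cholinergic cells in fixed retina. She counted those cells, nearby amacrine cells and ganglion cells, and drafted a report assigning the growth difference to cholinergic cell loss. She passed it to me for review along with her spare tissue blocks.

As drafted, the report could credit cholinergic cells with the effects of a much wider lesion. Selective staining does not predict which living cells will take up a conjugate and die. Horizontal cells can be depleted as heavily as the target, and none of her counts would reveal it. That concern rests on limited ferret evidence, so she needs to check it in chicks.

I recommended vertical sections at matched eccentricity, taken at the age of the growth measurements. She should first establish in controls which classes calretinin and calbindin label, and whether they cover the chick's horizontal cell types. She can then count horizontal cells along the outer border of the inner nuclear layer, tally cholinergic and ganglion cells separately, and measure thickness with DAPI.

Each class's loss is 1 − (treated density / control density), in cells per millimeter with birds as replicates. Any surprise needs a second marker to exclude reduced expression. If another class is substantially reduced, her report should attribute altered growth to the treatment and leave the cholinergic role open.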